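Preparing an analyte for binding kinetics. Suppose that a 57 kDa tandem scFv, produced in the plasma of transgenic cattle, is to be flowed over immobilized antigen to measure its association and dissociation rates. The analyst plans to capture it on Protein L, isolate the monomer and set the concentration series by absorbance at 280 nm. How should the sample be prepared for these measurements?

A hasty analysis would count all the absorbance as scFv, overstating its concentration and understating the association rate constant. Although listed as not binding bovine immunoglobulin, Protein L yields this product with bovine IgG, albumin–product complexes and a kappa-chain species of roughly 50 kDa on nonreducing gels.

Neutralize the eluate, exchange into phosphate-buffered saline at pH 7.2, and pass it over Protein G. Keep the flow-through, which holds the scFv and has lost most IgG. Reduce albumin on Superdex 200. Kappa chain remains even within a single monomer peak, so report the absorbance-based concentration as total protein.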